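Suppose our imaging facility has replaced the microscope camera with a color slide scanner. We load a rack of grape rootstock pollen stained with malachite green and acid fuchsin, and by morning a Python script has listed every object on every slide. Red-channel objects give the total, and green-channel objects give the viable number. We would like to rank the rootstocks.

Scanning more grains reduces sampling noise, but it cannot remove a counting bias. In certain genotypes, viable grains carry droplets of what is probably cytoplasm, detected in green alone. A single permissive area filter scores these as extra viable pollen. So give your script two lower limits, measured at the scanner's resolution. The red limit must let the tiniest aborted grains through, while the green limit sits just under the tiniest viable ones. Then view the discarded objects for each rootstock to confirm that no whole grain was lost.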